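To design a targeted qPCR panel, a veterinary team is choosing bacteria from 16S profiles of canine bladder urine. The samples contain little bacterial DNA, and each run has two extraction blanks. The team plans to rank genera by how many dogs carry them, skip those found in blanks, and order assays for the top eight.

**What could misdirect the order?** Reagent contaminants near one copy per reaction appear haphazardly, so some miss the blanks yet score as carriage.

**How should each dog be scored before ranking?** Establish that blanks divided before PCR share a dominant contaminant, then find its abundance in that dog's profile. Count genera exceeding it, and disregard those below a fifth of it. Tally intermediate genera separately as likely, provided no blank contains them.

**What if that reference is missing?** Amplify the extract in replicate, counting only recurring genera that controls cannot explain.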